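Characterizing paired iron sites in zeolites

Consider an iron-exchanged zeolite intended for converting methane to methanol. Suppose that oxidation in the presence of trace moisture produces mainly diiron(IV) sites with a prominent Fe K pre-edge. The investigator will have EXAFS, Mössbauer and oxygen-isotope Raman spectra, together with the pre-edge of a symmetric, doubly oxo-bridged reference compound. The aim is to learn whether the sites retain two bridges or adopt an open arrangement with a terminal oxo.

Exceeding the reference's area does not demonstrate an open site. Pre-edge intensity grows through 3d–4p mixing, and a large value shows only that at least one iron departs strongly from inversion symmetry. An asymmetric closed core carrying terminal hydroxide can have a calculated area in the open-core range. The increase over a symmetric core, about fourfold, derives from one high-spin model of the enzyme methane monooxygenase. Its magnitude in a zeolite is not established and must be calculated.

Begin by constructing symmetric closed, asymmetric closed and open sites within the framework. Vary the bridging groups and the protonation of terminal ligands, always including an asymmetric closed hydroxide site. This is the decisive step, because no later comparison can select a structure that was omitted.

Next, compute the pre-edges by TD-DFT and convert intensities to areas with one calibration based on known complexes. Assign an uncertainty of at least 10%. A site predicted to be far too weak or strong is disfavored, but its relatives remain in contention. Where both topologies survive, proceed to the other evidence.

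Derive closed and open Fe–Fe distance ranges from the zeolite models themselves, and compare them with EXAFS. Since even sound models can err by about 0.2 Å, a value near the boundary resolves little.

For each site, calculate both isomer shifts, which are good to around 0.1 mm/s, and combine them with the observed quadrupole splitting to simulate a Mössbauer spectrum. A lone narrow doublet weighs against asymmetric sites with widely separated shifts. Its position must also agree, since equivalent irons do not specify a topology.

Then examine pre-edge shape and intensity-weighted energy, which may discriminate only weakly. Compare computed vibrations and oxygen isotope shifts with the Raman spectra, and disclose any disagreement.

Adopt the site that best accounts for the pre-edge, distance and Mössbauer spectrum together. If a large area is the only usable result, report strongly noncentrosymmetric iron and leave the bridging unassigned.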